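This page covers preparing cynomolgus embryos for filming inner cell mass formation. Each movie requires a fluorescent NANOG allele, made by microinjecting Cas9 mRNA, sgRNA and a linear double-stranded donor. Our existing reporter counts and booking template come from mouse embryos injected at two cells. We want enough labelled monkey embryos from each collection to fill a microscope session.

1. Book injection for the two-pronuclear zygote. Unlike mouse embryos, these embryos give far fewer knock-ins at two cells.
2. Do not wait for genome activation to approach. Four-cell injection does worst, even with every blastomere injected.
3. Include 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each. Briefly reducing microhomology-mediated end joining favours homology-directed insertion.
4. Size imaging sessions from our own positive blastocysts per injected zygote, because support for this default is limited and yields vary by locus.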